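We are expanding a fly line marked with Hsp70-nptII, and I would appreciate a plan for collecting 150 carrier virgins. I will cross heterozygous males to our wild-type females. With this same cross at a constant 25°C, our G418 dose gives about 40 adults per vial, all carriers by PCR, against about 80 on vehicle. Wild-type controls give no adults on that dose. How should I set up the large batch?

Most people would keep the current conditions and multiply the number of vials, and that is right here.

Extra work is needed when basal Hsp70 expression leaves carriers unprotected. This can happen with hph, or with another marker at a weakly expressing site. The cross then yields far less than half its vehicle count, and repeated heat shocks may recover the missing carriers. Your cross already yields half at 25°C, and every survivor is a carrier. Since only half the offspring inherit the insertion, there is no appreciable loss for induction to repair.

1. Work out the batch size. Carrier females per vial equal vehicle yield × ¼ × the fraction of carriers surviving. For you, that is 80 × ¼ × 1, or 20. Eight vials would cover 150 females, so prepare about twelve to allow for missed virgins and infertile crosses.
2. Let each 8 mL portion of food dry overnight, then make about 20 holes reaching three-quarters of its depth.
3. Add 160 µL of aqueous G418 at 50 times your established final concentration, and leave it to soak in for 48 hours.
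4. Prepare a few vehicle vials for the cross and a few drug vials for wild type alone. These will show whether the new food behaves like the old.
5. Add three mating pairs per vial on day 0 and keep everything at 25°C. Remove the parents on day 7.
6. Once adults begin emerging, clear the vials and collect females at intervals of no more than about eight hours. Set aside any of uncertain age, and keep counting through day 21.
7. Check a sample by PCR, and confirm that the drug yield remains near half the vehicle yield.

These conditions are established for this insertion, marker and background. Recheck carrier survival if you change any of them.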